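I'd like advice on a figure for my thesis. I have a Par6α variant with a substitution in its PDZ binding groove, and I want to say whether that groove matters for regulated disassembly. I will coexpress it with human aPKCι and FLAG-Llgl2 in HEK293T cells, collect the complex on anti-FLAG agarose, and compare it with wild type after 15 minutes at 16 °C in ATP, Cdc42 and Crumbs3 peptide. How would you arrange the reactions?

Preincubate both washed complexes in 10 μM ADP and 10 mM MgCl₂. Otherwise ATP by itself rapidly dislodges most of the kinase, probably because bound ADP escapes during isolation, and a real defect could go unseen.

Next, give each complex 100 μM ATP, either alone or with 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 tail peptide. Sample at 2.5 and 15 minutes at 16 °C. Wild type should mostly survive ATP alone and disassemble fully with regulators. If your variant stays assembled in both, report impaired regulated disassembly.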